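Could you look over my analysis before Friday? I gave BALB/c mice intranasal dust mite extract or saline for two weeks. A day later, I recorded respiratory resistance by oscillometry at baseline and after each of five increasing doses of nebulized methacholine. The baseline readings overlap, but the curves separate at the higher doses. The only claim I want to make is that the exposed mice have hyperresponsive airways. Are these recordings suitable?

Yes, and the standard dose–response analysis will serve.

Overlapping baselines become a trap when someone uses them to claim that allergic lungs have normal compliance. Oscillometry barely registers a deficit that reaches roughly 35% when the lungs are degassed and taken through their whole volume range. Your claim, however, concerns the response to methacholine. Oscillometry is well suited to following that response, and a baseline curve from degassed lungs would not measure it.

1. Apply your usual quality criteria to both groups, rejecting recordings with leaks, breathing efforts or poor model fits.
2. Extract the same summary at every dose for each mouse, such as peak resistance.
3. Fit a repeated-measures or mixed model with exposure, dose and their interaction. Log-transform resistance if its spread grows with its mean.
4. Plot both curves and give the group differences with confidence intervals. A steeper rise in exposed mice supports hyperresponsiveness.

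Describe the starting values as baseline resistance measured by oscillometry, and go ahead with the data you have.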